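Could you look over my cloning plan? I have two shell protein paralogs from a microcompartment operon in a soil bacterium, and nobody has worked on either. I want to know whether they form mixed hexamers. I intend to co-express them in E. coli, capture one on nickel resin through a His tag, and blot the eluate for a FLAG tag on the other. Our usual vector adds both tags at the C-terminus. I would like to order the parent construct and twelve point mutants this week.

Tagging both C-termini is the customary choice, but it can make real partners look barely associated. With Synechocystis CcmK3 and CcmK4, same-end tags weaken the signal, and C-terminally tagged CcmK4 appears to be proteolysed. That pair needs His on the CcmK4 N-terminus and FLAG on the CcmK3 C-terminus. The evidence is qualitative and your proteins may differ, so postpone the mutants and find your own arrangement.

First express each protein alone, tagged at either end, and look for extra bands and insolubility. Keep any insoluble version, since its partner may rescue it.

Next comes the deciding experiment. Co-express all four bait and partner tag placements side by side: N/N, N/C, C/N and C/C. Give each gene its own T7 promoter and terminator, grow at 37°C, and induce with 0.2 mM IPTG for three to four hours. Include His-tagged bait co-expressed with FLAG-tagged bait to show what efficient mixing looks like.

Check every eluate for bait, because a blank blot without bait says nothing about compatibility. Order your mutants in whichever arrangement gives plentiful, intact bait and the strongest FLAG band.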